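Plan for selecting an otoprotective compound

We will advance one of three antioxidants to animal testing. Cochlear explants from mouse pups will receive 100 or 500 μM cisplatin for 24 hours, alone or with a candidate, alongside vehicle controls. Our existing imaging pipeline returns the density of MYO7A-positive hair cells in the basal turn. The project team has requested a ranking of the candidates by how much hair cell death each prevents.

The ranking will use structural survival. At 500 μM, cisplatin can nearly erase MYO7A staining while leaving most hair cells in place, probably through translation inhibition. A compound that merely maintained staining could therefore top the pipeline's ranking without saving a cell.

Blinded readers will count phalloidin-labeled bundles or cuticular plates overlying intact nuclei, with no MYO7A requirement. Cells with fragmented nuclei or cleaved caspase-3 will be classed as dying, and side views will exclude supporting cells. MYO7A intensity will be a separate outcome.

Using intact cells per 100 μm, we will calculate protection as (T − C)/(V − C), where T is cisplatin plus candidate, C is cisplatin alone, and V is vehicle. We will do so only where C is clearly below V, as expected at 100 μM. At 500 μM, there may be almost no hair cell loss to prevent.

Parallel cultures will be scored after a 24-hour washout, when staining should largely recover and apparent benefits can disappear. A candidate will advance only if its structural advantage persists. Lasting survival and hearing will require separate tests.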